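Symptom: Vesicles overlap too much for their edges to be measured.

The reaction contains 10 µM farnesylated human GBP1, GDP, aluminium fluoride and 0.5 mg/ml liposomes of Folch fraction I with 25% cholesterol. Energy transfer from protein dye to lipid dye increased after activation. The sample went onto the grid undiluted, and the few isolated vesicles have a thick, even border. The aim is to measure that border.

Treat this as ordinary crowding. Dilute tenfold just before staining, and measure well-separated vesicles.

A lipid change is called for when Folch is used alone, or with only phosphatidylserine or PI(4,5)P2 added, because GBP1 then assembles mainly into unattached discs and stacks despite the negative charge. This mixture already contains 25% cholesterol, which supports binding as brain polar lipid extract does, and the fluorescence confirms it. Read the border as a coat. Experience with these mixtures varies among labs, so repeat the fluorescence check on each fresh preparation.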